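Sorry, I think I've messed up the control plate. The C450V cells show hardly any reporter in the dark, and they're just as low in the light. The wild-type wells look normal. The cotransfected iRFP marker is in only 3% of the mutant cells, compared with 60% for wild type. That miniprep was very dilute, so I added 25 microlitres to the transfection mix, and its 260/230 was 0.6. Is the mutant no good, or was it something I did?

The mutant is probably fine, and the miniprep is the likely culprit. The iRFP dropped too, so the transfection itself failed. A 260/230 of 0.6 suggests salt or guanidine carryover, and 25 microlitres could bring in enough to disrupt complex formation. Dilute preps also read unreliably, so you may have added less DNA than you thought.

With 3% transfected, this plate can't tell you how C450V behaves. For the repeat:

1. Make a fresh prep, ideally endotoxin-free. Include all the washes and a dry spin, and aim for at least 200 ng per microlitre with a 260/230 near 2.
2. Check it on a gel beside the wild type, and sequence it if you haven't already.
3. Use one master mix of reporter and iRFP, then add equal masses of each construct, keeping the DNA below about a tenth of the mix volume.
4. Check iRFP the next day, before starting the light.

If a clean prep still fails, transfect a half-and-half mix with wild type. Poor iRFP there suggests something inhibitory or toxic, so prep from a new colony.

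Keep your wild-type data. If you read the plate by flow, gate on the iRFP-positive mutant cells for a preview, which should roughly resemble wild type in the dark. C450V can still respond to hours of light in some constructs, so compare light and dark on the repeat. If it switches, try Q513L and check it the same way.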